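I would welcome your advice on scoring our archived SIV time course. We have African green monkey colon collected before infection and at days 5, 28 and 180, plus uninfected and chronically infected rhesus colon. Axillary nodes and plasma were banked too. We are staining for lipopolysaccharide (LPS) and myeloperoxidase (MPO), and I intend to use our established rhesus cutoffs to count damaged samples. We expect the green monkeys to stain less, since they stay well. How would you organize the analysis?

Set the rhesus cutoffs aside for the green monkeys. Even before infection, expect their lamina propria to contain more LPS and MPO-positive cells than healthy rhesus tissue, sometimes as much as chronically infected rhesus tissue. Their epithelium is nevertheless intact, and almost no LPS appears in peripheral nodes. Your cutoffs could mark them as damaged from the outset. Their phagocytes may retain and tolerate LPS locally, but that explanation is untested.

Here is the plan I would follow.

1. Anchor everything to uninfected values for the same species and tissue. Your preinfection samples are the most valuable ones you have. Judge later changes against the variation among animals, and include chronic rhesus tissue in each run as a positive control.
2. Quantify LPS-core and MPO as 100 × positive area / tissue area, averaging about 9–12 fields at 200× per animal and time point.
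3. Add claudin-3. On three or four stitched lengths of epithelium at 100×, determine 100 × damaged length / total length.
4. Stain adjacent sections with polyclonal anti-E. coli. Expect little in green monkeys, even beside abundant LPS.
5. Test the axillary nodes for both microbial markers. They should be nearly absent in green monkeys but may be plentiful in chronic rhesus.
6. Compare your reading with plasma LPS, soluble CD14 and intestinal fatty acid-binding protein, pairing samples within animals.

In green monkeys, expect flat LPS and only a brief MPO rise around days four to six, which your day 5 samples may catch. Stable staining with an unbroken lining and clean nodes supports containment. Reserve barrier failure for increases accompanied by breaks and distant spread.

These expectations rest on limited evidence from adult males of Caribbean origin at one facility. Diet, microbiota and batch could affect the species gap, so stain your healthy groups together before putting a number on it.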